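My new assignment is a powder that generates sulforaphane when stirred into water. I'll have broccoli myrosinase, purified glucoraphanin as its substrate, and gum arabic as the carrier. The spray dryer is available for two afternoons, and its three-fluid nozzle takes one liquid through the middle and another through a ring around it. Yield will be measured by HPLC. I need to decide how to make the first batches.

Separate tubing only keeps the reactants apart as far as the tip. After that they share water until the particle sets. Sluggish macromolecules are probably stranded at the drying surface, whereas small molecules can keep moving into the moist core. If the catalyst is waiting there, part of the reaction may be over before I collect anything.

My instinct is to hide myrosinase in the middle, but that is where glucoraphanin would be heading. I might lose substrate and mistake the result for a weak enzyme preparation. For alliinase and alliin in maltodextrin, such sheltering forfeits more than 20% of the product, so early reaction is the greater hazard there. That is narrow evidence, and I have changed both the pair and the carrier.

I'll begin with glucoraphanin in the middle and myrosinase in the ring, at 2.5 mL/min each, keeping the outlet at or below 50 °C. The reverse arrangement will follow that afternoon. On the second afternoon I'll dry each component alone for a reference blend at equal loadings. If either co-dried powder trails the blend, fresh myrosinase should restore the yield only if enzyme is limiting. I'll keep the enzyme outside unless the reverse gives more sulforaphane.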